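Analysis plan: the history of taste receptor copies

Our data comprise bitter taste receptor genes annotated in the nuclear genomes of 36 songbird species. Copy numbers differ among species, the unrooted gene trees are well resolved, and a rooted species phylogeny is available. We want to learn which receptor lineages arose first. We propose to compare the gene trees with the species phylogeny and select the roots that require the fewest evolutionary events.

Genes inherited vertically track the species phylogeny, so misplacing a root usually adds duplications and losses to their inferred history. Horizontal transfer weakens that signal. In prokaryotic families it calls for raising the transfer cost from 3 to 5, with loss at 1 and duplication at 2, or for minimal ancestor deviation rooting when transfers are plentiful.

Our receptors come from songbird nuclear genomes, where horizontal acquisition of such genes is negligible. We will therefore use standard duplication-loss parsimony as proposed.

Each branch will be tried as the root. Every gene node will be assigned to the most recent common ancestor of the species beneath it and scored as a duplication when it shares that assignment with a child. We will add the implied losses and select the root with the fewest events, retaining ties.

Bootstrap replicates will show how stable each root is. Apparent losses will be checked against assembly gaps, and conflicts around rapid speciations will be examined for incomplete lineage sorting before we interpret them as duplications.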